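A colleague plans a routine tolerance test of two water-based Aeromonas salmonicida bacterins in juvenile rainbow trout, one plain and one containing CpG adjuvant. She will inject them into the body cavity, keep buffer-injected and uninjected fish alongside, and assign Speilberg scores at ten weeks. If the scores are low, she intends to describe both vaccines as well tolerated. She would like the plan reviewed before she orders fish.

The plan could pass a reactive vaccine, because Speilberg scores mainly measure adhesions. Around three weeks after injection, trout commonly have single pigment spots with the plain bacterin, and most have fluid-distended abdomens with CpG included, yet scores stay low. The distension is gone by her only examination. She should add a three-week sampling, with both control groups. On each date, she should keep the Speilberg score, grade pigment and adhesions separately from 0 (none) to 3 (extensive), and record distension and fluid independently. With those additions, the test can go ahead.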